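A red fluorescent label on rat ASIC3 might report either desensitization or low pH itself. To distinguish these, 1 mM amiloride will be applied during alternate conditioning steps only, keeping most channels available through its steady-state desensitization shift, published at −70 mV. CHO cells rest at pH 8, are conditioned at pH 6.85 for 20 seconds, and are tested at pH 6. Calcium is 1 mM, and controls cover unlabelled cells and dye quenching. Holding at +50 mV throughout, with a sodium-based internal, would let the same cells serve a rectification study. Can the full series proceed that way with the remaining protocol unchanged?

A channel in this cell waits at pH 8, closed and available, with the inside of the membrane at +50 mV. Then pH 6.85 arrives with amiloride. Protons start driving it toward desensitization, and the drug has to oppose them for twenty seconds. At that pH amiloride is mostly a cation, and its blocking site lies within the membrane field. At −70 mV it is drawn into the pore. At +50 mV it is pushed out, and any opening sends sodium outward against it.

Does protection from desensitization depend on that site? Amiloride can also act on the extracellular domain, where voltage should matter less, but a shift measured at −70 mV cannot tell me which site is responsible. One millimolar is generous for block, yet a site halfway through the field would lose roughly tenfold in affinity over these 120 mV. Even brief unoccupied intervals, repeated over twenty seconds, could let channels accumulate in the desensitized state.

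If so, my channel reaches the pH 6 test desensitized with or without drug. Its label has experienced the same pH and the same state in both sweeps, so the fluorescence matches. That looks like a pH reporter even if the label faithfully follows desensitization. Small test currents would expose the failure, but could not rescue a completed series.

The other risks worry me less. Calcium influences gating, but stays at 1 mM in both conditions. Background fluorescence and quenching have their controls, and the sodium internal will carry a readable outward current. None of these, however, ensures that amiloride creates the difference in channel state on which the comparison rests.

I cannot be sure protection disappears at +50 mV, but sharing cells does not require taking that risk. I would not hold there throughout. Run the fluorescence series at −70 mV, then collect the rectification data from the same cells with brief voltage steps during pH 6 applications, after amiloride washout and recovery at pH 8.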